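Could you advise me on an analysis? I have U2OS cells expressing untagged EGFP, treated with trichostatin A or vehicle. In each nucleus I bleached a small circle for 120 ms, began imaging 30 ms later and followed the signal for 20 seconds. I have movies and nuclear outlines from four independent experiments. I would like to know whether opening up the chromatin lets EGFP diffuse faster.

A single fitted diffusion coefficient, D, could mislead you. Slow molecules linger in the beam and bleach deeply, so a few percent can lower the fitted D while the majority move as before. Labs disagree on whether free EGFP has such a pool, so test your own nuclei.

1. Simulate ∂c/∂t = D∇²c − k(x,t)c inside each outline, with no flux across it. Include the 120 ms bleach and 30 ms delay, since ignoring diffusion during bleaching also lowers D. Adjust the bleaching rate k to match the first post-bleach profile.
2. Normalise the simulation like the data and fit one component for each treatment, including the tail.
3. Average the residuals across nuclei and inspect the earliest frames.
4. Refit with a slow fraction f, starting near f = 0.05 and coefficients of 50 and 1 µm²/s, then vary those guesses. Keep this pool only where it removes a reproducible mismatch.
5. Compare fast D and f separately, resampling your four experiments for confidence intervals.

A fall in f alone would not show that the freely moving EGFP has sped up.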